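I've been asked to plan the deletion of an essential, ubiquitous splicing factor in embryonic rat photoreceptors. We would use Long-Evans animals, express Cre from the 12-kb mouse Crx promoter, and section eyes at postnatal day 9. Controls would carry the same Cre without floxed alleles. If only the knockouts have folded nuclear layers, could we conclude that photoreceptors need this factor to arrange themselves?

Cre toxicity is the obvious objection, but the controls carry Cre too, so that is covered.

What bothers me is that a single selector, borrowed from another species, decides which cells count as targets. Selectors often respond to populations nobody screened, whose behaviour then gets booked to the intended one. The Legiolert water test does this: brown or cloudy wells are read as Legionella pneumophila, yet another bacterium living in an outlet can produce them and mimic a stubborn hot spot.

Here the selector is the promoter, and any cell that it reaches loses something indispensable. I could blame photoreceptors for folds caused by sick neighbours.

In mice, this promoter also drives recombination in retinal pigment epithelium (RPE) and brain. Removing both cytosolic HSP90 paralogs with it gives stunting and retinal whorls, the latter probably through the RPE. The 219-kb BAC-Crx-Cre preserves growth and layering while still blocking outer segment formation. For rats and our gene I have only a suspicion, but enough to withhold the conclusion.

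I'll propose using the BAC line in mice. If we must use rats, I'll first cross the driver to a tdTomato reporter and survey retina, RPE and brain, rejecting it if either of the last two is labelled.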